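Can changing a buffer change what is on the dish? Intestinal glands in culture can let go when magnesium is omitted, probably because their adhesion depends on it. Their loss during washes lowers the measured hormone. In general, a sample that was attached at the outset may not remain so through handling.

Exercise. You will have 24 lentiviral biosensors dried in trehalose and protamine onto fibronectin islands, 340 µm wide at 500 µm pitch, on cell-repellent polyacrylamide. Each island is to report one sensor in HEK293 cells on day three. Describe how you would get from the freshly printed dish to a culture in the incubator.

Solution. Both the print and the arriving cells may be lightly held, so each liquid exchange is a chance to shift them. As with the glands, you would then measure something other than what you prepared. Here displaced material could reach islands only 160 µm away, and one sensor's response would be credited to another.

Buffer composition is not the known issue here. Rinsing itself, before seeding or after attachment, can increase cross-contamination, although the mechanism is untested. Undisturbed vector largely remains at its printed site. Keep the dish on ice and seed that day, unrinsed, at about 40% confluence. Leave it motionless for 30 minutes at room temperature, then move it smoothly to 37 °C and 5% CO₂ in the same medium.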